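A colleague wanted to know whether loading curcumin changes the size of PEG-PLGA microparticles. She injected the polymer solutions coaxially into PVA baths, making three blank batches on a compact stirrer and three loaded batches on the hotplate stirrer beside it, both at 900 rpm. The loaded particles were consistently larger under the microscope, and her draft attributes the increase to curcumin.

Such data can arise with no curcumin effect at all. Stirring breaks up the droplets, and two stirrer models at identical settings can give mean diameters about a third apart. Her replicates share their stirrer's bias, and calculating that the necessary speed error is implausible would not help, since rpm does not measure delivered agitation. She should make both formulations on both stirrers and check that the increase appears within each. Evidence on this bias is thin, so she must measure her own. Meanwhile, her draft should say that both loading and stirrer changed.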